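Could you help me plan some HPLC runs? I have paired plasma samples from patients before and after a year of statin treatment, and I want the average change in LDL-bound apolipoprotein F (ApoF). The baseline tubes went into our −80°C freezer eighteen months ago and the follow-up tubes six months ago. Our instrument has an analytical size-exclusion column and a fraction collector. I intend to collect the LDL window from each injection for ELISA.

Widen your collection window, because much of the ApoF you want will elute well after LDL. During storage at −80°C, it leaves LDL and appears near 96 kDa. Expect roughly a fifth to have moved by six months and more thereafter. Your older baseline tubes will have lost more, so the LDL window alone could create an apparent rise on treatment or conceal a fall.

1. Measure plasma lipids and total ApoF, then filter at 0.45 µm. Filtration can remove up to half the triglyceride.
2. Check that your column resolves LDL, 470 kDa and 96 kDa material. If it cannot, use two Superose 6 columns in tandem, loading 250–500 µL and collecting 1 mL fractions.
3. Assay ApoF in every fraction from ahead of LDL to beyond albumin. Identify LDL by cholesterol and the later peaks with size standards.
4. Split the ApoF profile at its valleys and add up concentration times fraction volume in each peak.
5. For each visit, calculate **(LDL-peak ApoF + 96 kDa-peak ApoF) ÷ plasma volume injected**. Leave out the 470 kDa HDL-associated pool, which appears unaffected by storage.
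6. If you also want ApoF per particle, divide the summed moles by moles of apoB across the entire LDL peak. This is useful because statins lower LDL particle numbers.
7. Verify that the three peaks account for total ApoF, with losses under about 10%. Inject a fresh sample too, which should show no 96 kDa peak.
8. Subtract each patient's baseline sum from the follow-up sum, using the plasma concentrations, and average the differences.

Do not substitute a correction based on months stored, as the time course is too poorly known. Report the values as reconstructions with limited validation. Storage time remains confounded with visit in your design, so confirm any small effect in samples stored for equal periods.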